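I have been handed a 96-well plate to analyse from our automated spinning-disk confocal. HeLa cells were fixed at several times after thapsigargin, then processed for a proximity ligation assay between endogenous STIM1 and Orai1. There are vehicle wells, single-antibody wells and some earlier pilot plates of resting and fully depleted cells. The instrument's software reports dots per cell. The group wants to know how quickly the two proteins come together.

A hasty plot of dots against time could show a late response, or none, even while association rises. Store depletion gathers these proteins into clusters, and spots can grow without multiplying. Perhaps neighbouring amplification products merge, though that is untested. Some labs see counts rise and others don't, for reasons nobody has established, so I need to check our cells.

I'll start with the pilot plates and extract count, mean spot area and integrated intensity per cell. Whichever separates resting from depleted cells most reproducibly becomes my primary readout before I open the time course.

That means exporting unsaturated images to Fiji, outlining cells without the ligation channel and subtracting background. Each experiment gets one threshold from its single-antibody wells, provided resting spots survive it. I'll run Analyze Particles with a minimum size for noise, but no watershed, circularity filter or tight upper limit. Mean area is total positive area divided by count, and is undefined for empty cells.

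I must also confirm that amplification time was identical across wells, since it affects spot size. Then I'll check that area and intensity agree, nudge the threshold and compare the curve with calcium entry.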